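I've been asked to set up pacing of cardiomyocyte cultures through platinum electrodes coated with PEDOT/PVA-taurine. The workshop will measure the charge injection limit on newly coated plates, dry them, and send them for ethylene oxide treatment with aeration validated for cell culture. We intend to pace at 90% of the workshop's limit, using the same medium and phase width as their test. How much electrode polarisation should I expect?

Anyone would ask first about residual gas harming the cells, but the validated aeration covers that.

I'm less comfortable about what the 90% is a percentage of. Our margin is calculated from a rating taken partway through preparation. If later steps reduce what a material can do, the margin shrinks while the paperwork stays the same.

The rating here describes a fresh coating, and my cells will sit on one that has been dried and sterilised. In saline, that combination appears to lower the injection limit of PEDOT/PVA-taurine, though the data are few and the reason isn't established. I suspect the same in medium, which would mean more polarisation than the workshop's figure implies. I can't say how much, but any loss above 10% would put us over the limit. I might then blame unhealthy cultures on pacing itself when electrode reactions were responsible.

So the limit has to be measured again after sterilisation and rehydration, just as for an implant. A voltammogram won't do, because charge storage capacity can initially look fine. I'll reserve processed plates, rehydrate them fully, and apply charge-balanced pulses in our medium at our pacing width. I'll subtract the access voltage from the voltage ending the cathodic phase, and turn up the current until the remainder reaches −0.6 V against Ag/AgCl. That current times phase width, over geometric area, is the baseline from which I'll set our margin.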